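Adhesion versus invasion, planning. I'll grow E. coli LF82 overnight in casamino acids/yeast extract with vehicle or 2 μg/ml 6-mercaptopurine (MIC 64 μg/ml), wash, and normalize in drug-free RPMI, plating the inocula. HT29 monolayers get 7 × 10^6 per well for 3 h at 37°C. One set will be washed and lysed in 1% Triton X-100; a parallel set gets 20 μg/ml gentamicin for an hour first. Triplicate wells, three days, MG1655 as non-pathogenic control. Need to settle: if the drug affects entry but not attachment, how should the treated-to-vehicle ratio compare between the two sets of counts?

The first set counts attached plus internalised bacteria, whereas the gentamicin set counts essentially only those inside. For LF82, the internalised share is typically small, roughly a few percent of cell-associated bacteria and perhaps up to a tenth. If that share is 5% and the drug halves entry, the total falls by only 2.5%, while the protected count falls by 50%.

The main competing explanation is that pretreated bacteria are less viable or grow more slowly, a difference that would not cancel against vehicle. However, the dose is one thirty-second of the MIC, the drug is washed away, and the inocula are normalised and plated, so any difference in starting viability is measured. A lingering lag would have to cost about one doubling during the three hours to halve the counts, which is unlikely after such mild exposure. It would also lower both sets of counts, so it would not readily mimic a selective entry defect.

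Extracellular bacteria surviving gentamicin are another possibility, since they would add background and pull the protected ratio towards one. To matter, they would have to approach the number of true invaders. An hour at 20 μg/ml should kill the great majority of susceptible E. coli, and low MG1655 recovery would support that, although it is a different strain. Triton exposure and washing are shared between treated and vehicle wells, with little reason to expect unequal losses.

If the drug inhibits entry alone, the treated-to-vehicle ratio should therefore be close to 1 without gentamicin and clearly below 1 with it, for example about 0.98 versus 0.5. Each count should first be divided by its plated inoculum. The gentamicin ratio divided by the total ratio then estimates relative entry per associated bacterium, assuming similar early intracellular survival. An attachment defect alone would instead lower both ratios about equally, leaving that quotient near 1.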